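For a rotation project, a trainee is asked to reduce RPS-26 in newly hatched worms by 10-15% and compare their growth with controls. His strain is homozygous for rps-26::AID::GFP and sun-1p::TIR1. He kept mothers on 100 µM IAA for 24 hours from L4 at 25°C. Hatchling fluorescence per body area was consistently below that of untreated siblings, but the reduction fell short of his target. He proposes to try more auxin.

**1. When would raising the dose be the wrong response?**

It would be wrong if the TIR1 driver did not affect hatchling levels. That can happen with gld-1p, where offspring stay as bright as controls even at 1 mM, and the remedy then is a different driver.

**2. Does that apply here?**

No. His worms carry sun-1p, which acts in the germline and early embryo, and the hatchlings already respond. He has simply used a low concentration, so his proposal is sound and the strain should stay as it is.

**3. How should he proceed?**

He should test 0, 150, 250 and 400 µM with the same timing and temperature, and take the lowest dose that reaches his target, probably near 250 µM. He can then place late embryos singly in auxin-free chambers with ample food and photograph them every 10 minutes. The comparison to make is the slope of log body volume against time, roughly 2.5-6 hours after hatching, before the larvae replenish the protein later in L1.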